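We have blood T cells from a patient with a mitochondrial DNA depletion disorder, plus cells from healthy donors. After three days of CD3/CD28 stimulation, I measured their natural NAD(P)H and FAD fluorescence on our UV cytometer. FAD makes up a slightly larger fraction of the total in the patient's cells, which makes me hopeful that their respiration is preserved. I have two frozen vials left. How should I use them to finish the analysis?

A high FAD/(NAD(P)H+FAD) can come from either working or chronically defective mitochondria. Although an abrupt block lowers the fraction, mouse B cells with faulty mitochondrial DNA replication can raise it by failing to gain NAD(P)H during activation. Findings differ between labs, and human T cells could shift either way, so you must establish the direction yourself.

Use the first vial for unstimulated and stimulated cultures, with donor cells treated identically. Equilibrate portions with and without glucose for 45–60 minutes, since fuel supply can alter the difference. At one temperature, compare matched subsets, reporting both channel medians as well as the fraction. Look for patient NAD(P)H that stays near its unstimulated level.

Most importantly, add oligomycin, titrating around 10 µM, and follow NAD(P)H until it settles. A donor-like increase supports preserved respiration. A flat trace with a high starting fraction points toward impairment. About 5 µM FCCP should then reverse the donors' increase.

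Spend the second vial on oxygen consumption before describing the patient's respiration as normal.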